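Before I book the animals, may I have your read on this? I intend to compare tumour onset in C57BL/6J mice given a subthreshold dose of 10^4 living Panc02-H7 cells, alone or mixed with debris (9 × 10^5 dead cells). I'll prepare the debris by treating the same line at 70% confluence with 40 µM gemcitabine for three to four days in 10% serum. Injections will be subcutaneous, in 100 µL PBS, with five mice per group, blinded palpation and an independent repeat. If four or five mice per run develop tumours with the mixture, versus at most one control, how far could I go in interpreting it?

The first issue is whether the debris supplies living tumour cells. Survival of about 1% among 9 × 10^5 cells would double the intended inoculum, and several per cent could plausibly carry it over the threshold. Those survivors would have to retain the ability to divide indefinitely, however, rather than merely exclude a dye. Gemcitabine typically inhibits sensitive lines at submicromolar concentrations, and 40 µM for three to four days spans several cell cycles. Most cells still intact afterwards should be arrested or dying. Rare survivors are possible, but tens of thousands of tumour-forming cells in a dead-cell preparation are unlikely, especially if only detached material is collected. Replating a dose without drug and including a debris-only group would document this.

A second possibility is carryover from the culture. Pelleting and washing before resuspension in PBS should leave little serum or free drug. Residual gemcitabine would also tend to suppress the living cells, so it is a poor explanation for increased tumour take.

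The remaining issue is specificity. The mixture contains about ninety times more cellular material, which could retain living cells at the site, supply survival signals or recruit supportive inflammatory cells. Such help is quite plausible, but these are ways in which debris could promote tumours, so they limit the mechanistic claim without undermining the comparison.

Four or five tumours against at most one, reproduced in an independent run and confirmed by progressive growth, would support the conclusion that gemcitabine-generated debris promotes tumour establishment from an otherwise subthreshold Panc02-H7 inoculum. Even the weakest pooled outcome, eight of ten versus two of ten, gives a two-sided Fisher p of about 0.02. The experiment is worth booking for that claim. It would not identify a mediator, show that the effect is specific to gemcitabine-induced death, or establish that chemotherapy promotes growth of existing pancreatic tumours.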